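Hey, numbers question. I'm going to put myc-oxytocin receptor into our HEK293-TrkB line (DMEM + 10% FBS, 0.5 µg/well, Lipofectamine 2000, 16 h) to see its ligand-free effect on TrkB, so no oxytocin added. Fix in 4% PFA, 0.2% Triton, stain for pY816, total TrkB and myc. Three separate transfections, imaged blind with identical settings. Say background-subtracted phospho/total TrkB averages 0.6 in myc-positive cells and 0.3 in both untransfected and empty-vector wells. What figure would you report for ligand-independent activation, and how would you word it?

I'd report a twofold increase in relative TrkB phosphorylation, from 0.3 to 0.6, which is 100% above baseline. For the wording, I'd use: "In the absence of added oxytocin, cells expressing myc-tagged oxytocin receptor showed an approximately twofold higher pY816/total TrkB ratio than empty-vector controls, consistent with ligand-independent activation of TrkB by receptor expression."

The thing that could undermine "ligand-independent" is oxytocin coming from the culture itself, but I don't think that is realistic here. Making the active peptide takes expression of the precursor, followed by cleavage and C-terminal amidation, which is the work of specialized secretory cells. HEK293 cells lack a developed regulated secretory pathway and aren't a recognized source of mature oxytocin. They would need to build up something approaching nanomolar levels in the medium to occupy much of the receptor. Any contribution from 10% serum should be roughly picomolar or less, also far below that. I wouldn't discount the figure or add an experiment on that account.

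The controls support the comparison. Empty vector matches untransfected cells, so the transfection procedure isn't raising the baseline, and dividing by total TrkB allows for differences in how much TrkB each cell has. Use the fold change as your headline because 0.6 and 0.3 are ratios of fluorescence from different antibodies. They don't mean that 60% and 30% of TrkB is phosphorylated.

For the error bars, average the cells within each transfection and divide the myc-positive mean by its matched empty-vector mean. Then show those three fold changes with their mean and spread, and give n as three independent transfections.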